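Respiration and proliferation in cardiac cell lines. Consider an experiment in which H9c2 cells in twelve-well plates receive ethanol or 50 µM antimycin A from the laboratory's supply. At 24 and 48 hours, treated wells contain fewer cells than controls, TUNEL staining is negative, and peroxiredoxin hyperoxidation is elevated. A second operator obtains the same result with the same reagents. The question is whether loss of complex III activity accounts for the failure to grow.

Answering this requires replication of the inhibitor itself. Antimycin is a mixture obtained by fermentation, and at this concentration an individual lot may arrest cells that tolerate other lots. Changing operators leaves that variable untouched. The oxidative marker offers no protection, because it can rise similarly whether or not growth stops.

Assemble about three lots from at least two vendors, and include a dilution series of each, with vehicle, in every experiment. Verify the respiratory block by oxygen consumption. Count nuclei, express growth as log2(final count/initial count), and report each lot against vehicle. Add EdU for DNA synthesis and Annexin V/7-AAD for mild death that TUNEL can miss. Work in one serum batch, then confirm in another. Unusually strong ATF4, CHOP or HO-1 induction by one lot on a common blot is a warning, although no cutoff is validated.

The attribution is justified when lots agree at inhibitory doses, preferably alongside myxothiazol. Continued division under any lot that maintains the block shows that inhibition is insufficient. Knowledge of this variation is narrow, so test other cell types before assuming that they tolerate antimycin.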